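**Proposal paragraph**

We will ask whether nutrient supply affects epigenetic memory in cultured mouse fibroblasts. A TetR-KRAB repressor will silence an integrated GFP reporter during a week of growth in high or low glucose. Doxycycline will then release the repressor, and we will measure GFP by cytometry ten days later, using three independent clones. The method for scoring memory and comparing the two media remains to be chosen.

**Review**

The variable under test is present while the state is being established, as well as while it is being remembered. A treatment with wide effects can alter both stages, and a late measurement can't assign the difference to either one. If low glucose weakens KRAB silencing during the first week, you would see fewer dark cells and might wrongly report poorer memory. If it slows division, you might err the other way.

There is a precedent in fission yeast. Low glucose and loss of the glucose receptor Git3 reduce the anti-silencing factor Epe1 and increase spreading at a native boundary. Yet, unlike deleting epe1, both weaken silencing of a tethered Clr4 reporter before release. The cause is unknown, so for fibroblasts this is only grounds for checking.

Please let the scoring depend on a measurement made before doxycycline. Set the off gate at the 99th percentile of GFP-negative cells, and compare whole distributions in both media, with unsilenced controls. If the baselines match, score retention as final divided by initial off fraction, against doublings as well as days. If they differ, that ratio cannot make the starting chromatin equivalent, so report an effect on initial silencing and state that memory remains unresolved.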